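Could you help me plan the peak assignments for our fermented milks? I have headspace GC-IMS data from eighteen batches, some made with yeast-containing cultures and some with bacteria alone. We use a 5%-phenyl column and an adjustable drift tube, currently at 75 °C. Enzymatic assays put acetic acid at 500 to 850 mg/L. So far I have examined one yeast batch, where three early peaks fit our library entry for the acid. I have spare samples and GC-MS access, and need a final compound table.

The usual approach is to accept a match in retention and drift time, backed by the assay. However, ethyl acetate can imitate two acid peaks and diacetyl a third, while the acid itself can remain invisible at around 700 mg/L. Evidence is limited and some instruments resolve all three compounds, so test yours.

1. Run separate standards of acetic acid, ethyl acetate, diacetyl and ethanol before assigning monomers, dimers or trimers. Abundant ethanol can tail for 100 seconds or more at about 1.05 and 1.14 times the reactant ion drift time.

2. Give most attention to whether the acid is detectable in your milk. Compare the yeast batch with a bacteria-only batch containing at least as much acid, or spike in acid at matched pH. If the peaks fail to appear or grow, acid is an unlikely explanation. Sensitive instruments or more acidic products can give real acid peaks.

3. If the acid fails that test, tentatively reassign only peaks matching your ethyl acetate or diacetyl standards. Record any overlap and take acid concentrations from the assay.

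4. Cross-check by GC-MS. Scanning only above m/z 47 to avoid ethanol loses the acid's strongest ions, 43 and 45, and the ester's main ion, 43. Diacetyl is easier to confirm.

5. If peaks overlap, measure 50 ppm acetic acid with 0.1 ppm diacetyl at drift tube temperatures from 60 to 140 °C, hardware permitting. Heat moves diacetyl to shorter drift times relative to the acid, so it may leave one acid peak and meet another. Cover the whole range and watch for a mixed dimer. Noise rises with heat, so choose the lowest temperature that separates cleanly, possibly near 120 °C. Heating may not improve sensitivity. A polar column should also resolve coelution.

6. Rerun the standards at your chosen temperature and confirm separation in an ethanol-rich batch, checking ethyl acetate separately.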